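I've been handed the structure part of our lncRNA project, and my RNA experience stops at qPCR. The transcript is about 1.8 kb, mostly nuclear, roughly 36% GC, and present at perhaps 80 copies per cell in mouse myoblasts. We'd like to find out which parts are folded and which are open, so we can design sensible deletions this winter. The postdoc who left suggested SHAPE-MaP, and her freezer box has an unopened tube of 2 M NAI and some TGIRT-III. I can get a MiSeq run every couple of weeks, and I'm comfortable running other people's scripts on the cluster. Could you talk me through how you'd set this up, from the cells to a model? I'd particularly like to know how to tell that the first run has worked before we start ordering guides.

I'd use amplicon SHAPE-MaP, which suits that abundance. Keep the NAI, but buy SuperScript II, the standard enzyme for reading its adducts as mutations. NAI with TGIRT-III can give weak adenine signal, making open A-rich stretches look folded. If you do use it, check that exposed As in your control respond before trusting quiet As in the lncRNA.

1. Confirm your isoform, then design five or six overlapping amplicons of about 400 to 450 bp. Longer primers help at 36% GC.
2. Treat a few million cells with 100 mM NAI for 15 minutes at 37 °C, alongside a DMSO control, and quench with DTT. Do two biological replicates.
3. Extract RNA and treat with DNase. Reverse transcribe 1 to 2 µg with gene-specific primers in MaP buffer containing 6 mM MnCl₂ for three hours at 42 °C, using SuperScript II.
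4. Amplify, including a no-RT control and U1 snRNA or 18S as a known structure. Sequence 2 × 300, aiming for 5,000 reads per position.
5. Run ShapeMapper 2 with primers masked, then SuperFold.

The run has worked if the no-RT control is blank, ShapeMapper's quality checks pass, control loops are reactive, and replicates correlate at about 0.8 or better. Flat control profiles suggest dead NAI, while noisy replicates suggest too little cDNA, which nuclear enrichment helps.

Low reactivity with low Shannon entropy marks confidently folded domains. Bound proteins also lower reactivity, so probe gently deproteinized RNA too. Before ordering guides, place boundaries in open linkers and refold each deletion computationally.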